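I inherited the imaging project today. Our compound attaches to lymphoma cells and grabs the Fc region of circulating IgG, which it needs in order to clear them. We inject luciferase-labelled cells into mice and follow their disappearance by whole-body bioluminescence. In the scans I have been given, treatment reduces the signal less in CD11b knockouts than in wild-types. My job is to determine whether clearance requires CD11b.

What is each mouse actually being treated with? I supply the compound, but the animal supplies the rest of the active complex. A mouse that has always lacked CD11b might have different antibodies, and poorer complexes would look just like defective clearance on camera. A total IgG assay cannot reassure me, since equal amounts of different subclasses may work fully or hardly at all.

Above all, then, I need to give both strains the same IgG before treatment.

I will cross genotype with compound or vehicle, with and without supplementation. That makes eight groups, and the four supplemented ones take priority if breeding falls short. After a pre-bleed for total IgG and subclasses, those four will receive one lot of polyclonal IgG. Monoclonals are out because challenge could be fatal.

I can start from the protein A regimen of 1 mg of human IgG intraperitoneally, cell transfer 24 hours later, and challenge four hours after that. All cells will come from one preparation. That regimen has only modest support and concerns another agent, so I must pilot it, including whether clearance is finished by 72 hours. Scanning too early could mistake delay for failure. At the endpoint I will confirm serum IgG.

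For each genotype and IgG condition, I will compute 1 − (treated signal / mean vehicle signal), after background subtraction, and put a confidence interval on the genotype gap. I must also check that IgG alone leaves the signal unchanged.

A surviving gap would strengthen the case for CD11b. A closed gap would mean it is dispensable under these conditions, though only measurement could show that the knockouts' antibodies were unusual. I will cross-check with acute CD11b blockade in wild-types and a downstream knockout if a suitable one exists. A submaximal compound dose could expose a small contribution hidden by the extra IgG.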